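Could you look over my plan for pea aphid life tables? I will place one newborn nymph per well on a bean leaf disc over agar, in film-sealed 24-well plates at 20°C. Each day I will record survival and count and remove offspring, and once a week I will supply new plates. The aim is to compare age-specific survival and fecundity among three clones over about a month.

Test that weekly interval before you build the tables, because a life table counts deaths from housing as if they were natural mortality.

The warning comes from Drosophila. Oregon-R and Canton-S males kept singly in film-sealed 96-well plates survive four weeks less well with weekly changes than with changes every 2–3 days, and roomier wells do not help. The w1118 strain tolerates a week. Aphids may behave differently, but this is a reason to check each clone.

For every clone, set up at least two plates changed weekly and at least two changed every 2–3 days. Replace the plate, agar, disc and film together, and count deaths on the same days for four weeks. Record offspring too, since you need fecundity. If both schedules give similarly high survival and similar reproduction, weekly changes will serve for an assay of that length. If any clone does worse on weekly changes, put all three on the shorter interval, without waiting to learn the cause.

Start the pilot now, and give any cohort that cannot wait fresh plates every 2–3 days.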